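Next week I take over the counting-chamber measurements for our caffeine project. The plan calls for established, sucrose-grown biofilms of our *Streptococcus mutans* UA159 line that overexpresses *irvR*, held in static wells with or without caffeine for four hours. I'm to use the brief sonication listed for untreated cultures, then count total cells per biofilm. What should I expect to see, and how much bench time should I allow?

I should expect singles and pairs from the controls, and be ready for large aggregates from the caffeine wells. This is the very line in which four hours of caffeine can make biofilms resist sonication. Extra GbpC binding cells to glucans is the likely reason, though that isn't settled. I can't count cells buried in a lump, so I could record a loss of cells that never occurred.

That means allowing time for a pilot. I'll process about three wells of each kind, then search the suspensions for clumps and the well bottoms for residue. Only if both are comparably rare can I keep the brief routine.

Otherwise, I'll try lengthening it in stages. That may not be enough, and it can injure cells, so I need images and plates from both groups at each stage, plus a couple of days for colonies to grow.

I'll book the pilot first. Every well then gets the least sonication that disperses the harder group with viability intact, and if that proves impossible, I'll measure biovolume by confocal instead.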